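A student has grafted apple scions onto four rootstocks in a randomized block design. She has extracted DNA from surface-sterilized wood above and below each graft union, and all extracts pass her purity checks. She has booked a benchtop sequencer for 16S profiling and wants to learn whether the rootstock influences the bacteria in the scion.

She should sequence a small pilot first, using chloroplast-discriminating V5–V7 primers (799F/1193R) and excising the bacterial band.

Question 1. Why is a clean band insufficient?

Answer. Excision removes the longer mitochondrial product, but chloroplast and bacterial products migrate together. This preparation can give nearly pure bacterial reads in olive wood yet over 90% host in tomato galls. Findings differ between labs, so she must classify her own reads.

Question 2. What should she change if apple reads dominate?

Answer. Her first PCR should contain blocking oligos for whichever organelles she finds. Each must match apple's organelle rRNA gene exactly, fit bacteria poorly, melt above the primers and carry a 3′ C3 spacer to stop extension. Targeting both organelles can multiply the bacterial share about twentyfold in galls, although one mitochondrial blocker can serve in wheat leaves. Size selection stays.

Question 3. When can she process the whole orchard?

Answer. She can proceed after sequencing about three extracts both ways, with a blank, and checking enrichment and taxon loss. Each sample then needs at least D/f filtered reads, where D is the bacterial depth at which rarefaction flattens and f is her lowest bacterial fraction.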